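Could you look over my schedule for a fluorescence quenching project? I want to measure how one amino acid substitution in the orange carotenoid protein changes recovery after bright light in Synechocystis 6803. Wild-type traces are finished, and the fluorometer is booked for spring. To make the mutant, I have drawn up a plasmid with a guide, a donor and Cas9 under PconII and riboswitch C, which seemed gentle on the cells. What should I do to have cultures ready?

Change the cassette before cloning. PconII tends to supply too little induced Cas9 to convert about twenty chromosome copies, so your traces could mix mutant and wild-type behavior. Riboswitch C also leaks despite being weak. Pair strong transcription with tight control by using Ptrc, its 5′ UTR and constant region, and riboswitch B. Add PnrsB driving LVA-tagged MazF. Select uninduced, then edit on 0.25 mM theophylline. The evidence for this design is narrow, so sequence your locus to confirm that no wild type remains. Cure on nickel before recording recovery.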